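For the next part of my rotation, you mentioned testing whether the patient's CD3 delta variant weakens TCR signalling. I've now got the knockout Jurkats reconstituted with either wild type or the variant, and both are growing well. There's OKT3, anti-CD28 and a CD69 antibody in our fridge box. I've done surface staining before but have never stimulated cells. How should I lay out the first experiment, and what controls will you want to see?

Start with a titration of plate-bound OKT3 and read CD69 at about 4 hours, running wild type, variant and unreconstituted knockout side by side. A partial defect can disappear at saturating stimulation, so we need the whole curve. It can also disappear overnight, as CD69 plateaus and a sluggish line catches up. Beforehand, stain resting cells for surface CD3 or TCR, because the variant may reduce receptor assembly or export, which would change how we interpret a weak response.

Coat a flat-bottom, high-binding 96-well plate with 50 µL per well of OKT3 in PBS, using seven threefold dilutions from 10 µg/mL plus PBS alone. Three lines in triplicate take 72 wells. Leave it overnight at 4°C or for two hours at 37°C, then wash twice with PBS without letting the wells dry. Add 100,000 cells per well in 200 µL of complete medium, with soluble anti-CD28 at 1 µg/mL throughout. Split the cells the day before and keep them below a million per mL, since overgrown Jurkats respond poorly. After 4 hours, transfer all wells, including controls, to a V-bottom plate and stain for CD69 and viability. That timing is a starting point, so on the first run also sample wild type at 2, 6 and 20 hours at a middle dose, to check that we're reading while CD69 is above background but still rising.

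For each line, I'd want to see untreated cells, anti-CD28 alone (your PBS-coated wells), and PMA at 20 ng/mL with ionomycin at 0.5 µg/mL. That last control bypasses the TCR, so all three lines should respond, whereas the knockout should ignore OKT3. Include a CD69 fluorescence-minus-one control for gating, and parental Jurkats if we have them, to show how complete the wild-type rescue is. If the vector carries a marker, gate on matched levels.

Plot percentage positive and median CD69 intensity against dose, and repeat on three separate days before comparing EC50s and plateaus. A weaker response with less surface TCR suggests an assembly or trafficking defect, while a weaker response at matched TCR points to signalling itself. If the curves overlap, we'll try phospho-ERK at 2 to 15 minutes, since even a 4-hour CD69 reading can hide early differences. If even wild type fails but PMA works, check its surface CD3 and the coating first.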